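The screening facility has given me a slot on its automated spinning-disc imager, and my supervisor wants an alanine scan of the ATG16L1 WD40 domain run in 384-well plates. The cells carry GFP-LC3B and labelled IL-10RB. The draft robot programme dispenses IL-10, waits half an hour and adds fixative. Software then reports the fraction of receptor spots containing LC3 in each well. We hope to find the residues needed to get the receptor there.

I need an earlier dispense: bafilomycin A1 at 75–100 nM for one to two hours, maintained through stimulation. Otherwise every well may sit near background, probably because IL-10RB passes through LC3 compartments too quickly to accumulate. The drug does block WD40-dependent lipidation driven by the V-ATPase, but I should not extend that to this readout, whose WD40 dependence it makes visible. Since the timing is poorly established, I will first check that full-length and WD40-deleted wells separate, with drug-only wells alongside, before committing the whole scan.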